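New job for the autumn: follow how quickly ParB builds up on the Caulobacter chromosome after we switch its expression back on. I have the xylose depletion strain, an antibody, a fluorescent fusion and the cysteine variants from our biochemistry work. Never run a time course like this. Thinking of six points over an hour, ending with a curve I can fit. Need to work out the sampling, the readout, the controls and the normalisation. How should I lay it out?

I'd use ChIP-qPCR with your antibody as the main readout, with a western at every point. ParB loads quickly compared with the time needed to make it, so your curve will probably reflect synthesis, and you'll need protein levels to interpret it.

Start with a western-only pilot. Wash out the xylose, grow in PYE with 0.2% glucose at 30°C, and find the shortest depletion that leaves ParB barely detectable, probably several hours. Longer depletion gives filamentous cells that recover unevenly. Then wash out the glucose, add 0.3% xylose and see when ParB returns.

For the real run, sample one flask at 0, 5, 10, 20, 35 and 60 minutes, adjusting to the pilot and keeping OD600 around 0.2 to 0.4. Drop 25 to 50 ml straight into tubes with formaldehyde ready to give 1%, fix for an identical time, about 20 minutes, and quench with 125 mM glycine. Take 1 ml separately for the western and OD. Do three independent runs, each with an undepleted culture, an uninduced 60-minute sample and a no-antibody control.

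Use amplicons at parS, about 2 and 5 kb outside the parS cluster, and near the terminus. Calculate percent input for each locus, which corrects for changing origin copy number, then express it relative to the undepleted culture. Adding a fixed amount of foreign chromatin that your IP can recover helps with tube-to-tube variation. Avoid scaling each sample to its own peak, which erases the rise.

Plot occupancy against both time and ParB level. Six points will support a half-rise time and a simple lagged exponential, provided you reach a plateau, so collect a spare at 90 minutes.

The fusion is better for seeing whether cells recover together, although fluorophore maturation adds a lag. Use the cysteine variants only if you specifically want clamp closure, after checking that they complement. Closure needn't track build-up, since much of the chromosome-associated ParB in B. subtilis seems to have an open gate. Caulobacter may differ, so check for a clear parS-dependent band before spending a time course on it. For the loading rate itself, FRAP at steady state is the better experiment.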